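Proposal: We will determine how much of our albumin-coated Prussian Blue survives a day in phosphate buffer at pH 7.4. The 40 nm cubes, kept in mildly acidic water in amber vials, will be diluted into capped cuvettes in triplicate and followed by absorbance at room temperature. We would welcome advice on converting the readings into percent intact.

Review: You will be inferring destruction from a fall in signal, in a sample that also changes surroundings. Such a fall collects everything that weakens the signal, so naming it after one process exaggerates that process. Enzymologists run a similar risk when they treat total protein as working enzyme: misfolded molecules probably swell the count.

Your extra contributor is pH. Moving these particles from water to pH 7.4 shifts their peak from about 706 to 685 nm and lowers it by roughly 20% within seconds. Acid reverses the change, which is not decomposition. Against a water reference, a sample that is 85% intact would appear about 68% intact, and you might reject a good coating.

Please specify that each replicate's 100% value is its own reading in buffer, taken within a minute of mixing. Blank with particle-free buffer, keep one wavelength near 685–690 nm, and confirm that the pH holds. Report 100 times each later absorbance divided by that first one.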